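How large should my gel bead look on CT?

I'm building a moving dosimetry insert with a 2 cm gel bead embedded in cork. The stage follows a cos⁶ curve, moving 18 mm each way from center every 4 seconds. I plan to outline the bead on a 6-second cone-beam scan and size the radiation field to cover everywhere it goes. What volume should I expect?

Size the field from a 4DCT maximum intensity projection or a 60-second scan. Your bead sweeps πd³/6 + πd²A/2, about 15.5 cc for d = 2 cm and A = 1.8 cm, but expect only around 5 cc on the quick scan. Positions crossed briefly appear in too few views to outline. The envelope holds through 10 mm amplitude, then collapses, staying near 1.2 bead volumes from 15 mm onward. Those boundaries come from one phantom setup, so check yours by comparing short and long scans at several amplitudes.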